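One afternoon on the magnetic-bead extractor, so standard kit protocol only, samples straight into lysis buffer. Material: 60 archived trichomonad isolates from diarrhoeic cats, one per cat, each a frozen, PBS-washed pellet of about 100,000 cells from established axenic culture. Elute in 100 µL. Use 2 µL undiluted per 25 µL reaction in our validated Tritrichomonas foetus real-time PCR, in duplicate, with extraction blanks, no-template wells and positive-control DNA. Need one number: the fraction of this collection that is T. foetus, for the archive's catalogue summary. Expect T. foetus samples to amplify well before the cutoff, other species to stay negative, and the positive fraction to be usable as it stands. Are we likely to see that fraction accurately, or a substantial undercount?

A substantial undercount would require true T. foetus isolates to fail through too little template, inhibition, DNA degradation or failure of the assay to recognise them.

Template can be estimated first. A pellet of 100,000 cells eluted in 100 µL gives 1,000 cell equivalents per microlitre, or 2,000 per reaction at full recovery. Even 1% recovery leaves 20 cell equivalents, and the usual ribosomal targets occur in multiple copies per cell. Ordinary extraction losses therefore should not bring a positive near the cutoff. Trichomonad cells also lack a tough wall, so standard lysis should be sufficient.

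Inhibition is the familiar concern with diarrhoeic cats, but these samples are established axenic cultures. Passage has diluted away faecal material, PBS washing has removed most medium, and bead purification removes more. The undiluted eluate makes up only 8% of the reaction. There is no evident source of inhibitor strong enough to erase so large a template margin.

Degradation deserves a look because trichomonads are rich in nucleases. However, freezing suppresses their activity, and transfer straight into denaturing lysis buffer gives them little time to act on thawing. Real-time PCR needs only short fragments, so it tolerates considerable shearing.

Recognition and specificity are covered by the assay's validation for T. foetus, so other trichomonads, such as Pentatrichomonas hominis, should remain negative. Positive-control DNA would expose a failed reaction mix, while extraction blanks and no-template wells monitor contamination that could inflate the count.

Finally, culture may have favoured some species when the isolates were established. That would matter for estimating prevalence among cats, but the requested number describes the collection itself, and all 60 members are being tested.

The positive fraction is therefore expected to be accurate, with a substantial undercount unlikely. Run the standard protocol as planned and report the positives out of 60 in the catalogue.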